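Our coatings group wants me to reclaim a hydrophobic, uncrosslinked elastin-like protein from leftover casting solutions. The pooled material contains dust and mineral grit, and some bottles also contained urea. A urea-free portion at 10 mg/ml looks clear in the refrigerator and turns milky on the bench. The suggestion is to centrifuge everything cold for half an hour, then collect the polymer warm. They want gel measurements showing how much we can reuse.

Clouding on the bench tells me the transition is low, and clarity in the refrigerator does not rule out small aggregates. If this polymer is just beginning to aggregate at 4°C, most should be recoverable, but a long spin will throw more of it away with the grit. I would budget for losing about a fifth in a couple of minutes and a third in half an hour. That guidance comes from a single protein, so I need measurements on ours.

1. I will take a clean, urea-free sample at working concentration through dynamic light scattering, from 0°C upward in 2°C increments. The size trend will show the beginning and end of aggregation. Brief spinning probably cannot save a fully aggregated sample.

2. I will salt the polymer out of the pool with as little ammonium sulfate as works, testing 0.4 M first, and discard the liquid containing the urea. More urea would be a poor first fix, because at 4 M even heating to 50°C may fail to bring the polymer back.

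3. Each gram of pellet goes into about 7.5 ml of cold water.

4. I will centrifuge portions for times between 2 and 30 minutes at 4°C and 17,000 g, then take their temperatures in case the rotor has warmed them. After correcting gel band intensities for volume and dilution, I will divide the polymer in each pellet by the total in both fractions to get the loss.

5. If 2 minutes clears the grit, that is my setting. Otherwise I will take the shortest time that does. The amount carried forward is input × (1 − loss).

6. The supernatant will stand for 30 minutes at room temperature, provided that exceeds the transition, before a 20-minute spin at 25°C.

7. I will redissolve that pellet cold, check A260/A280, and report purity and final yield from a gel.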